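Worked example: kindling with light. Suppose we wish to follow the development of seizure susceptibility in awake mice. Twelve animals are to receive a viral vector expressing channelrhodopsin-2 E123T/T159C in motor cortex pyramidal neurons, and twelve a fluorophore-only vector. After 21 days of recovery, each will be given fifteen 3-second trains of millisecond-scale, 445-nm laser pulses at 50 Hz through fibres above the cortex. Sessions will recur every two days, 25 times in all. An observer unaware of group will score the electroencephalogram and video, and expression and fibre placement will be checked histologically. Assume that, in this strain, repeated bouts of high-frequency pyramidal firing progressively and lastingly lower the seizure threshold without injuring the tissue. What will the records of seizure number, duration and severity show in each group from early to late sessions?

I'll start with the dose. Each train contains 150 pulses, giving 2,250 per session and about 56,000 over seven weeks. With kindling assumed to follow repeated fast firing, my question is whether these pulses produce that firing.

Could the channel be too slow? Pulses arrive every 20 ms, while E123T/T159C closes with a time constant of roughly 8 ms, probably less at body temperature. After a pulse of a few milliseconds, only about a tenth to a fifth of the current remains when the next arrives. Recovery from desensitisation takes seconds, so the current will sag within a train, but it settles at a substantial plateau in this high-current variant. Some pyramidal cells will adapt and skip pulses. Yet even following every second pulse gives 75 spikes per train at 25 Hz, far above their usual few hertz, and the population still receives synchronised 50-Hz drive. Kindling has no sharp cutoff at 50 Hz, so firing would have to collapse almost completely to prevent it. I think that unlikely.

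I also wonder about heating. Assuming 10 mW and 2-ms pulses, the average is only 1 mW during a train, for 45 seconds per session. That should warm tissue by a fraction of a degree, and the fluorophore group receives the same exposure. Meanwhile, viral expression should outlast the experiment, and lasting threshold changes will accumulate across the two-day gaps.

I therefore expect early sessions in the channelrhodopsin mice to show stimulus-locked EEG responses, perhaps with movements during the light, but few or no seizures. With repetition, most should develop afterdischarges that outlast the trains, then more frequent, longer and more severe seizures, progressing from focal twitching or clonus towards generalised convulsions. Onset will vary, some mice may not kindle, and severity may eventually plateau. The fluorophore-only mice should remain essentially seizure-free throughout.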